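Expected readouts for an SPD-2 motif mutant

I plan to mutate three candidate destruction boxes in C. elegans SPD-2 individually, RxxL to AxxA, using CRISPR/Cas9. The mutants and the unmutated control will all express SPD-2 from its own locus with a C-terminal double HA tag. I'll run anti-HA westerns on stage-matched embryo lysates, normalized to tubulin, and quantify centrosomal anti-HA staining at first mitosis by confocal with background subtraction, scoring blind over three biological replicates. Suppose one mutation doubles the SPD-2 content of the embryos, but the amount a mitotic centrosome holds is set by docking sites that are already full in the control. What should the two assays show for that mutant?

Let's draw two pools of SPD-2, one in the cytoplasm and one docked at centrosomes. The western adds them together, while the confocal measurement picks out the docked pool. We have doubled the total, but the docking sites were already full, so the extra protein has to remain elsewhere, mainly in the cytoplasm.

We should ask whether the HA tag distorts that picture. A tag could impair SPD-2, but both strains carry the same one, at the same position and locus. To change our comparison, it would have to interact specifically with the motif mutation or damage centrosome assembly badly enough to spoil the measurement. A double HA tag is only about twenty residues, and SPD-2 is essential, so a serious defect would show up as failed divisions and dead embryos. Normal hatching in the tagged control would make that a small concern.

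Next we consider the brighter cytoplasm, which also contributes light to the region we draw around each centrosome. If we subtracted only the background outside the embryo, we could see a small false increase. Subtracting nearby cytoplasm in each embryo removes most of that contribution. Any slight oversubtraction should be minor because mitotic centrosomes are much brighter than their surroundings.

So we expect the mutant's HA-to-tubulin ratio on the western to be about twice the control's, provided the blot is in its linear range, and its background-subtracted centrosomal signal at first mitosis to be about the same as the control's. Diffuse cytoplasmic staining should rise, and centrosome-to-cytoplasm contrast should fall. The two assays would be consistent with each other: the motif limits overall SPD-2 abundance, while docking capacity limits how much the centrosome holds. Unchanged centrosomal staining would be no reason to dismiss that mutation.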